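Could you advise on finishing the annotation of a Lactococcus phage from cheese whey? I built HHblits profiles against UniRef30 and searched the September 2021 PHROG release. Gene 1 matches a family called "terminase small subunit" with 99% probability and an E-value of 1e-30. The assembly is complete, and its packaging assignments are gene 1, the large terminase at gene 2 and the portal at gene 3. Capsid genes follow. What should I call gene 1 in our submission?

Your only small terminase sits directly before the large terminase and portal, exactly where that gene is expected. Call it "terminase small subunit".

A strong family hit can mislead when the family itself is misnamed, because the E-value measures similarity and cannot assess the name. That probably happened to phrog_800 in your release. In Kuttervirus, it appears as a second small terminase far from the usual pair, lies among nucleotide metabolism genes, and matches deoxynucleoside kinase structures. Together, those observations justify renaming it a putative kinase. Your gene has no rival for its role, and its neighbors support its label, so you can finish in the ordinary way.

1. Accept the family assignment. It comfortably passes the cutoffs of at least 80% probability and an E-value of at most 1e-4.
2. Look through the rest of the table for normally single roles listed twice, as you would for any genome. Your packaging genes already pass this check.
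3. Include gene 1 when you run the routine pdb70 search of all profiles. Consider hits above 80% probability with E-values below 1e-3, and inspect their coverage. Small terminases vary widely, so a missing hit would not contradict the name, and a match to one short domain would not justify replacing it.
4. Record the gene order as supporting evidence. Small subunit, large subunit, portal and capsid form a familiar packaging and head module. You can compare this order with relatives, although their sharing a database label adds no independent support.
5. Submit the name with the family number, release and search scores, stating that the function is predicted from homology.

In the paper, describe the product as the subunit expected to recognize phage DNA for packaging. Nothing you have described calls for an override or for holding up the submission.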